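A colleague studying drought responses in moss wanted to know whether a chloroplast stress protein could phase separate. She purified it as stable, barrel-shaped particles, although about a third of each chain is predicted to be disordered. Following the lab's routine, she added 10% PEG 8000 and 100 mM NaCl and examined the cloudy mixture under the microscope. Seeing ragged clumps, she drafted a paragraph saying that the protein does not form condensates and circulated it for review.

The conclusion is premature, because only intact barrels were tested. Assembly can lock away the flexible regions that drive condensation, leaving the crowder to aggregate whole particles. In the chloroplast, chaperones might release subunits that behave quite differently.

She should repeat the assay with the barrels dissociated beforehand. A urea series, followed by light scattering and circular dichroism, will show whether they fall apart before the core unfolds. If so, she should take the lowest sufficient concentration, expose the protein to urea first, and maintain that concentration when PEG and salt arrive. For a 3 M target, one volume of protein in 4 M urea can receive one volume of buffered 2 M urea, 20% PEG and 200 mM NaCl. Imaging after fifteen minutes should include her original condition, plus protein in buffer and in urea alone.

The strongest cross-check is an assembly-defective mutant, whose condensation without urea would argue against a denaturation artifact. Even then, she could claim only a capacity to condense, and its behavior in moss would remain open.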